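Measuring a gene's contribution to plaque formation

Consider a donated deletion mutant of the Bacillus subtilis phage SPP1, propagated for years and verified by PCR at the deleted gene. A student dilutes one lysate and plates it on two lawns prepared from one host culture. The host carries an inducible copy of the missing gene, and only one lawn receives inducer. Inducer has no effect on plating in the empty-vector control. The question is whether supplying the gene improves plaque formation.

The ordinary efficiency-of-plating calculation answers this question. For each lawn, divide the plaque count by the plated volume and the fractional dilution. Divide the induced titre by the uninduced titre, repeat with independent host cultures, and summarise the log ratios with a mean and confidence interval. Where no plaques appear, report a detection limit.

A stock's long history becomes a concern when a mutant is compared with a separately propagated parent or repaired derivative. Each lineage can acquire its own mutations, which a local PCR misses, and both working stocks then need whole-genome sequencing before their difference is assigned to the edit.

In this design, both lawns receive the same lysate. Any additional mutations are present on both sides and cannot by themselves produce a difference. The empty-vector control accounts for the inducer itself. The student can therefore proceed without sequencing, and a ratio reliably above one shows that supplying the gene improves plaque formation by this stock.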